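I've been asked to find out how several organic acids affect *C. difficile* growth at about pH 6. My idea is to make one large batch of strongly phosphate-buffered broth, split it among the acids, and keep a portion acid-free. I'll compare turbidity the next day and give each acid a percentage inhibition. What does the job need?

My acid-free portion only tells me what phosphate does alone. With DSM 12056 near this pH, 100 mM phosphate and about 100 mM succinate are each harmless, yet together they remove most growth. I'd blame the acid for all of that.

So I need paired cultures, with and without each acid, at 0, 10, 50 and 100 mM buffer, plus initial and final pH readings. If inhibition varies between pairs without pH accounting for it, I'll try less buffer or another kind, and recheck. If growth is normal and inhibition constant, I'll make my one batch.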